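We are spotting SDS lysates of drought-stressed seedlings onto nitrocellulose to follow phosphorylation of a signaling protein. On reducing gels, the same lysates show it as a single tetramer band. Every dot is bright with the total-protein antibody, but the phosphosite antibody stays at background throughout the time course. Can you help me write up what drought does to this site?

Reporting "no phosphorylation" could mistake a hidden site for an unmodified one. Your tetramer survives SDS and may shield that epitope while the total antibody binds freely.

Break it into monomers by extended heating in reducing 2× SDS loading buffer, exploring 5–60 minutes at 95°C. On a Western blot, find the mildest condition where monomer replaces nearly all tetramer. Probe those monomers for the phosphosite alongside routine lysate and a positive control heated identically. Nobody knows how common such shielding is, but newly appearing signal would mean your dots missed it.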